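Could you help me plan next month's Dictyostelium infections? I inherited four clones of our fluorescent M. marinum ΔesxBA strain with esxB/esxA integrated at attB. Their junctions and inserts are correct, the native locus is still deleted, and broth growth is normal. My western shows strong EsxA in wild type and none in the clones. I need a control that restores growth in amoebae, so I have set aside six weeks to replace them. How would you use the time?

Test the clones you have, and provisionally expect growth near wild type. Growth appears to need less EsxA than a western can detect. Your strong band shows only that the antibody sees wild-type amounts, so replacing these clones could mean discarding working controls.

1. Choose two or three now, and commit to reporting them all.
2. Infect alongside wild type and the deletion mutant at similar starting loads. Follow fluorescence for about 72 hours at 25°C in at least three independent experiments.
3. Divide each curve by its initial value. At a preselected time, calculate rescue from the fold changes as (complement − mutant)/(wild type − mutant). Accept values reproducibly above zero and approaching one.
4. Describe expression separately, probing lysates and filtrates for both proteins with long exposures beside the mutant.
5. If rescue fails, check the envelope lipid PDIM by thin-layer chromatography, since its loss also impairs growth.

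Direct evidence for rescue without a band is thin, and the minimum EsxA requirement is unknown, so let these infections decide.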